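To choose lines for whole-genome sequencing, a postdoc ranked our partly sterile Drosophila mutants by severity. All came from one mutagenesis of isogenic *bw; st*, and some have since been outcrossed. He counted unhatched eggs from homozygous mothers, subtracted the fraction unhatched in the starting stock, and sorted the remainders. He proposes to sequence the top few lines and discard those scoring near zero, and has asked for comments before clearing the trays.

Keep the trays for now. The *bw; st* parent can lose roughly half its eggs, apparently before they finish the first mitosis. That estimate rests on little evidence, so check it here. An outcrossed line could have shed this defect, lose as many embryos to its own mutation, and score zero. Parental failure is therefore no fixed correction. Switching to balancer sisters alone could instead promote lines with bad backgrounds.

Retest candidates alongside both controls, with the same wild-type fathers, scoring 300 to 400 eggs each after 48 hours at 25°C. Where the controls disagree, DAPI-stain at least 150 eggs per cross, fixed around 50 and 90 minutes after laying. Model mitotic cycle on genotype and collection time by ordinal logistic regression. Run it on all embryos, then again with the parental arrest stage excluded from every genotype, and record both results and the excluded fractions.

Give sequencing priority to lines that differ from both controls once those controls agree. Lines failing only at the parental stage remain unresolved until outcrossed or rescued.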